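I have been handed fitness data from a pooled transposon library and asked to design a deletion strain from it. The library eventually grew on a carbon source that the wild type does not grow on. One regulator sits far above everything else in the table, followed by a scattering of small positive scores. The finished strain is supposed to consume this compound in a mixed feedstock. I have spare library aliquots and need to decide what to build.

My first impulse is to delete the winner and stop. But fitness is roughly log2(final abundance/initial abundance), centered on a typical gene, and the typical mutant here went nowhere. Even a crawl could earn that score. Each cell also has just one insertion, so I cannot see what removing two repressors would do. I should plan for a double from the beginning.

First I need more conditions. I will screen the target, an ordinary control carbon source, and chemical relatives, including some the parent handles well and some it handles poorly.

I will list every regulator with target fitness above 1 and a t-score above 4, however distant from the leader. Those that score strongly on a relative but not on the control move up.

Next I will read their neighboring operons and look up their homologs' targets. An enriched regulator beside catabolic genes depleted in the same condition probably represses them. I want two whose targets could cover complementary steps, such as activation and oxidation. To map those steps, I will use substrates the parent grows on, since one mutant's takeover may flatten enzyme scores on the target.

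The decisive step is to build three in-frame deletions together: the leader, the best-supported partner, and both. I will not wait for the singles to work, because the partner could do nothing alone and still be necessary. Unsupported hits can wait.

All three go into replicated growth curves beside the wild type, on the target and every relative. I will judge lag, rate, and final density, watching for losses on neighboring substrates. Then I will measure each compound's depletion from the feedstock, retaining the sole-carbon tests because one ingredient may induce enzymes for another.

None of this can supply a missing enzyme. It also rests on one repressor pair with an unconfirmed mechanism, which justifies two extra strains but promises nothing. If a single equals the double, I will keep the single.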